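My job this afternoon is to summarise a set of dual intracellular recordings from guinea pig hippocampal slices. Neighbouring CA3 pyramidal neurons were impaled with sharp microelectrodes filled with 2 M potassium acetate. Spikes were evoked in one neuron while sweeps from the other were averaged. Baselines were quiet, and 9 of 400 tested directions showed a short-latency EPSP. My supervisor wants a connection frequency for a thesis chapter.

Nine is not many. With whole-cell data, I would wonder whether ATP and GTP, blown out of a pressurised pipette on its way in, had suppressed transmission. These electrodes were sharp and held only potassium acetate, however, so they delivered no nucleotides and that explanation cannot apply. No extra solution control is called for.

I will simply divide 9 by 400 and report about 2.3%, with a confidence interval that allows for clustering by animal. The chapter will give this as the frequency detected in slices, along with the electrode type and filling.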